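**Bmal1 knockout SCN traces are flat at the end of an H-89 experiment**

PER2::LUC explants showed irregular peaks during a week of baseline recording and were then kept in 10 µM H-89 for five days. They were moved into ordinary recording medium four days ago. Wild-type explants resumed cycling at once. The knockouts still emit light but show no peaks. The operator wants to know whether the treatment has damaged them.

**Likely explanation.** These slices probably need a second washout. Following days of H-89 or MDL-12,330A, most Bmal1-null explants remain arrhythmic after one medium change. Their rhythms depend on intercellular coupling, and neither H-89's reversibility nor the healthy controls guarantee a restart. Leftover drug and a need for another fresh-medium stimulus are both possible causes.

**Remedy**

1. Keep the slices, and postpone viability challenges.
2. Check that the present recording covers several of each slice's longest pretreatment cycles. Three to seven days is a reasonable allowance.
3. Lift each membrane insert into a new dish containing 1.2 mL of warm, drug-free medium and 0.1 mM luciferin. Seal it and return it to 36 °C.
4. Record for at least seven more days. This transfer and the recording after it are the essential steps.
5. Treat wild-type and vehicle dishes identically. Include mutants transferred into fresh H-89 at each change, in the next run if necessary, to check for an effect of handling.
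6. Subtract baseline drift and look for recurring peaks. A single peak after the transfer does not count, and neither does brightness.
7. Compare peak intervals with each slice's own baseline. Untreated mutants average about 18 hours, with a spread of several hours, so do not demand a steady daily rhythm.
8. State the proportion recovered after each washout. If slices are still flat, go on to test viability and consider persistent suppression.

**Limits.** This advice rests on thin evidence at one dose per inhibitor, so use your own counts to confirm it. The best interval is unknown, and additional rinses on day one have not been shown to replace the later transfer. Other drugs behave differently. Mutants recover immediately after tetrodotoxin and within a day or two after bicuculline, while neither genotype fully recovers from pertussis toxin.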